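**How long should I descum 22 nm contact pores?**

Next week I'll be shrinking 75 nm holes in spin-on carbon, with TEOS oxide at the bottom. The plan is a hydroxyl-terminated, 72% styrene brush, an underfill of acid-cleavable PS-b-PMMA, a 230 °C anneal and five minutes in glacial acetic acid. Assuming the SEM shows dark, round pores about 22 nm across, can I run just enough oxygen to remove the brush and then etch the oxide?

**Best answer**

Allow for much more than the brush. In exactly that stack, a polymer plug tens of nanometers thick sits beneath the dissolved PMMA cylinder, and the pore still looks open from above.

Get TEM cross-sections of a few holes, plus a brush-only template. If there's merely a thin brush layer, keep your descum. Thick residue in both means you should improve the brush rinse and section again. Thick residue only after assembly calls for directional oxygen, with time equal to plug thickness divided by in-hole etch rate, plus overetch. Make sure sufficient mask remains.

The sequence of 10 seconds of inductively coupled oxygen, 210 seconds of CHF3 and a tetramethylammonium hydroxide strip transfers these holes with almost no change in diameter. Recalibrate it for your tool.

The leading suspect is that the brushed walls prefer polystyrene while the floor prefers PMMA. If wetting tests confirm that floor preference, a neutral floor is the first thing to try, followed by fresh sections. For next week, measure the plug and etch through it.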